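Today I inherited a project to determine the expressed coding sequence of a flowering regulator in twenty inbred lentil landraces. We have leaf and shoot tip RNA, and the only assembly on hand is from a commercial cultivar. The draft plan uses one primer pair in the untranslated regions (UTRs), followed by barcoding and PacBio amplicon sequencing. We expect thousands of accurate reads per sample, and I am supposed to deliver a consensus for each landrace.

I need a second forward primer on every landrace before anything goes to the sequencer. Reads sample a PCR product just as clones do. If a landrace has duplicated first exons with different 5′ UTRs, whichever transcript amplifies more easily could dominate my consensus. Inbreeding does not remove such copies, and replicate reactions would share the bias.

I will first search the cultivar assembly for repeated exons, looking many kilobases upstream. Identical copies there could still differ in our material. Then I will design two non-overlapping 5′ UTR primers, one beside the start codon and one farther out. Each gets its own reaction with a common 3′ UTR primer, however good the first band looks.

Every combination of landrace, tissue and primer needs its own barcode, because leaves and tips may use different copies. I must retain all product sizes, since tight size selection could discard a longer UTR.

Depth is easy. For 95% detection at amplicon frequency f, I need ln(0.05)/ln(1−f) reads, about 300 at 1%. Thousands of reads will still give biased proportions.

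I will cluster each reaction's reads by UTR and coding sequence jointly. A scarce variant tied to an unusual UTR may be another copy, so I will seek it in the companion reaction before filtering. A landrace gets one sequence only when both primers support it and no alternative recurs beyond splice variants and background error. Otherwise, I will sequence its locus, upstream DNA included, and report each confirmed form by copy or allele.

Questions about predominance will need 5′ RACE from a shared exon. Copy distribution will need copy-specific genomic PCR, with absences verified by sequencing, and suspected loss of function will need complementation.

I cannot say how common this trouble is, and my report should acknowledge that both primers could miss a divergent copy.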